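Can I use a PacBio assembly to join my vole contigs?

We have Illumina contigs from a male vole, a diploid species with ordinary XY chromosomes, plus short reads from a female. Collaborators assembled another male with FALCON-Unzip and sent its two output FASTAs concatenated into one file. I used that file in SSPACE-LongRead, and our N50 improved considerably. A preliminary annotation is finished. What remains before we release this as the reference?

Redo the scaffolding with only the primary contigs from that one animal. FALCON-Unzip's other file contains alternative haplotypes, so your guide holds many loci twice. As with Supernova megabubbles, scaffolding can turn those alleles into separate loci even when your contigs are clean. Many or most complete BUSCOs may be falsely duplicated, depending on how much was phased, and N50 will not warn you.

Primary contigs form a pseudo-haplotype, which can itself retain allelic copies. Before using them, look for BUSCO duplication, half-depth regions and excess length relative to a k-mer estimate. Run Purge Haplotigs if indicated, then look again.

The size of the effect is not established for your pipeline, so audit it as follows.

1. Run BUSCO on each input, intermediate and final assembly to see where duplication appears. Copies occurring almost entirely in pairs fit retained haplotypes.

2. Assess the annotation with BUSCO too, using one isoform per locus. Genome mode can understate the redundancy in the gene set.

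3. Total the scaffolds of at least 250 bp and compare that with a k-mer estimate from one vole. Pooling reads can inflate the estimate. Agreement with flow cytometry is no validation, since it counts unassembled repeats.

4. Label BUSCOs as duplicated or single-copy in your current scaffolds. Map raw reads to the checked, nonredundant assembly and calculate each gene's mean depth there, with and without MAPQ 0 alignments. Compute R = median depth of the duplicated group / median depth of the single-copy group. R near one indicates artifacts, while R near two supports real duplicates collapsed in the smaller assembly. Use a one-sided Kolmogorov-Smirnov test for greater depth in the duplicated group.

5. Verify that you can detect a twofold difference. X-linked genes should have half the autosomal depth in your male and equal depth in your female.

Keep duplicates that depth supports, and annotate the rebuilt assembly for release.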